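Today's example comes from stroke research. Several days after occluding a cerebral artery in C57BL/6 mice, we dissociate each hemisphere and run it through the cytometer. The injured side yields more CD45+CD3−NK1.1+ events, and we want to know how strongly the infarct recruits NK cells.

Separate the myeloid cells before you look at NK1.1. Use CD45, CX3CR1 and F4/80 to identify microglia and macrophages, including those high in CD45. Count CD3−NK1.1+NKp46+CD49b+ cells only among the remainder, then compare hemispheres again.

Why? In an ALS model, myeloid cells can carry NK1.1, and microglia upregulate its gene. Your original gate could therefore swell without one extra lymphocyte, however clean the staining. Reports conflict, and stroke may behave differently, so check NK1.1 in each myeloid compartment against that compartment's own background.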